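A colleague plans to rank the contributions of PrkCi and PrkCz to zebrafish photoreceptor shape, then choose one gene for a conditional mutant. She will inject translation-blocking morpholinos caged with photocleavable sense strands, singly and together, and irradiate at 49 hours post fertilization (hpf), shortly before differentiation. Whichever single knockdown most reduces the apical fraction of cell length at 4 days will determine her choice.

A rushed ranking could dismiss a kinase that matters. Uncaging prkci morpholino from about 42 hpf gives little phenotype, if anecdotal experience holds, whereas uncaging at 30 hpf more than halves the apical fraction. The earlier treatment costs about three quarters of the rods, and nearly all with both morpholinos, so she shouldn't rely on the double knockdown. She should give at least 20 minutes of UV at 30 hpf, compare with injected, unirradiated siblings, and dismiss neither kinase until staining confirms its loss.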